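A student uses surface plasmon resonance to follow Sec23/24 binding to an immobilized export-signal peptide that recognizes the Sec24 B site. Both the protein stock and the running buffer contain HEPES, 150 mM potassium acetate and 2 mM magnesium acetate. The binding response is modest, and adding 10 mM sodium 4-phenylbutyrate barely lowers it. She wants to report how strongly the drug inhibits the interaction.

**1. Why might these measurements understate inhibition?**

Acetate is a carboxylate, and it binds the same arginines that recognize the signal and the drug. Here it exceeds a millimolar-affinity drug about fifteenfold. Competition could both lower baseline binding and weaken the drug's effect. In the simplest case, apparent Kd = Kd × (1 + [acetate]/Kd,acetate).

**2. What should she change?**

She should replace acetate with chloride everywhere, for example by using 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2. That means exchanging the protein stock, flushing the instrument and dissolving the drug in the new buffer. She should then repeat the titration, holding sodium constant with NaCl and subtracting matched protein-free injections. A B-site mutant will define the response at complete blockade.

**3. Could she correct the existing data instead?**

She could not, because acetate's Kd is not established and the interference could be small or large. She can measure it by comparing acetate and chloride at equal ionic strength, each with and without drug.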